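How can an effective drug appear to do nothing? In isolated mouse colon, drugs that block the signalling peptide substance P fail to reduce nerve firing during a quick inflation, probably because little peptide is released. Under slow inflation to higher pressure, their effect appears.

A fragile material can likewise appear ideal. Dilute gel supports excellent vessel networks on a plate, but droplets made from it fall apart when shaken with organoids. The mechanisms differ, but each gentle assay conceals something that becomes important under load.

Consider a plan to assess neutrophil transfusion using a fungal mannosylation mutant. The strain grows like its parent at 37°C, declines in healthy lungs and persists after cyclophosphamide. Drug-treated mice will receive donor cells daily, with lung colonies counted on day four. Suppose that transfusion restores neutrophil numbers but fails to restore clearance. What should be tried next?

The assay presumes that the strain is intrinsically sound, on the strength of one sheltered measurement. Such measurements miss whatever is required only in harder circumstances. Here the incubator stands for the quick inflation or unshaken plate, and the missing load is nocturnal body temperature, about 37.8°C. Normal growth at 37°C is compatible with near failure at 38°C.

Moreover, cyclophosphamide can lower core temperature by about 1°C, so the load may be missing from the treated animals too. If heat normally restrains this mutant, replacing neutrophils would not restore that restraint, and good donor cells could be judged useless.

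Before raising the cell dose, test this possibility, which remains an inference. Compare parent, mutant and complemented strains at one-degree intervals from 36 to 39°C, on agar and in liquid. Record day and night core temperatures in every group. If relative growth is worse at the healthy animals' temperatures, warm drug-treated mice to match them. Should warming alone restore clearance, assess the transfusions with a strain that tolerates the whole range.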